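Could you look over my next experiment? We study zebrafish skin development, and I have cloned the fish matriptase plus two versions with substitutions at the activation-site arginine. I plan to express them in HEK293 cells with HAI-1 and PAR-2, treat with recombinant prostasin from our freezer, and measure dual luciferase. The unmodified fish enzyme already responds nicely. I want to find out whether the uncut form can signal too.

Change the way you deliver prostasin first. Added protein can make uncleavable matriptase look dead even when wildtype responds, whereas coexpressed anchored prostasin brings the R614Q mutant to about wildtype signaling.

1. Plate 250,000 cells per coated well in 24-well plates, a day ahead.
2. Transfect 100 ng each of matriptase, HAI-1, PAR-2 and catalytically active, full-length prostasin plasmids. Preserve prostasin's anchoring signal. Include 50 ng of serum response element firefly reporter and 20 ng of Renilla.
3. Pair every matriptase with active prostasin, inactive S238A prostasin and empty vector. Include wildtype, R614Q, catalytically dead S805A and no-matriptase references. Hold HAI-1 fixed, since it preferentially inhibits cleaved matriptase.
4. Replace the medium at 18 and 48 hours, then starve overnight. Express firefly/Renilla relative to no-matriptase wells with matching prostasin.

The R614Q reference must respond with active prostasin before you score either fish mutant. Evidence for the delivery effect comes from a single overexpressed mutant, and anchorage is only its likely cause. Add parallel wells with your freezer stock to see whether it extends to zebrafish.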